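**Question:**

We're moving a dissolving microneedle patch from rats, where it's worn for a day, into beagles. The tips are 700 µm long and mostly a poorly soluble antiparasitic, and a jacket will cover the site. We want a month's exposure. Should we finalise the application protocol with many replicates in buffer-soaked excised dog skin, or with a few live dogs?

**Best answer:** The bench option lets an unusually favourable model set your timetable. Anything slower then gets stopped midway and called a failure. Some Toxoplasma mutants, for instance, survive a drug but grow so slowly that the standard endpoint scores them as dead.

Soaked skin probably wets tips faster than living skin. You could peel them out still attached, and abandon a workable formulation.

Use the live dogs. In minipigs, drug-rich, poorly soluble tips can take days to dissolve, against hours in excised skin. For beagles that's only a suspicion, so compare 24 hours, 48 hours and a longer wear. Inspect and assay the used patches, and keep the shortest tolerated period that leaves no tips, a plateau in leftover drug and sustained plasma levels after removal.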